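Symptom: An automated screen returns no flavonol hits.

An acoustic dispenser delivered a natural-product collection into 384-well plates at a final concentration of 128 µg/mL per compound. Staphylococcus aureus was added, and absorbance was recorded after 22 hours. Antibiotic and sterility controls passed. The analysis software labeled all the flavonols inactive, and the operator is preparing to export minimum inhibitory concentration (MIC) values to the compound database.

Action: Redispense each flavonol in twofold increments across 8–512 µg/mL, with matched solvent and cell-free blanks. Evaluate every well, and flag roughly 50% inhibition anywhere.

Reason: Certain flavonols lose their effect at only two to four times their MIC, so one high dose can miss them. Others require more compound or kill without regrowth.

Reporting: These plates cannot support "MIC > 128." Enter "no inhibition at 128 µg/mL after 22 hours; MIC not determined."

Limits: Reversal data are sparse and laboratories differ, so confirm each pattern by repeating it in your screening strain.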